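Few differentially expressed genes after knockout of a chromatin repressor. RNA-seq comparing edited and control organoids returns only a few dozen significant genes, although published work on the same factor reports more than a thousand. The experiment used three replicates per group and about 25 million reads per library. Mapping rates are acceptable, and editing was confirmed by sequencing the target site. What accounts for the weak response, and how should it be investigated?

My best bet is incomplete loss of function, since confirmed editing can still leave unedited cells, in-frame alleles or a truncated protein. Blot for the repressor and any histone mark it controls, and inspect your RNA reads for wild-type sequence or exon skipping. If function remains, isolate clones or target an essential domain.

Next, check PCA for an outlier, swap or batch effect, and test the published targets as a gene set. A shift in the expected direction suggests low power, so model batch and use five or six replicates rather than sequencing deeper. Compare significance thresholds too.

If the protein is gone and replicates agree, check whether the published list came from monolayers, and if so, test your cells in both formats. Targets can differ: in mouse lung tumor cells, Ezh2 loss derepresses Hox genes in monolayers, while in organoids they keep residual H3K27me3 and stay silent. Otherwise, harvest a few passages later, because repressive marks dilute with division. Failing that, test paralog compensation.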